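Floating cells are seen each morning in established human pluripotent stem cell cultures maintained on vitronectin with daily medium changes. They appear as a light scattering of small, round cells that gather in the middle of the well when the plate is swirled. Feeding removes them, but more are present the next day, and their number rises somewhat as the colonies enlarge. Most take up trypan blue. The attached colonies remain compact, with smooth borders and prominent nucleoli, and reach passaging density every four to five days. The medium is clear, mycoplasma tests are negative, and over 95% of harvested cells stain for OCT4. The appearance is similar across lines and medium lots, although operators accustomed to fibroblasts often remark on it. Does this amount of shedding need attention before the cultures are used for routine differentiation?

No, this is normal turnover, and you can go ahead with differentiation. Pluripotent cells divide rapidly and die readily when detached, so they shed more than fibroblasts, and larger colonies shed more. Your morphology, growth rate and OCT4 staining all indicate healthy cultures.

Keep feeding daily and passaging at about 70 to 80% confluence. Rinse once before harvesting and base seeding on viable counts. A photograph of a typical well before feeding makes a useful reference for new operators.

Look again only if shedding rises sharply, growth slows or colonies begin lifting, in which case check for overgrowth, ageing medium and coating problems first.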